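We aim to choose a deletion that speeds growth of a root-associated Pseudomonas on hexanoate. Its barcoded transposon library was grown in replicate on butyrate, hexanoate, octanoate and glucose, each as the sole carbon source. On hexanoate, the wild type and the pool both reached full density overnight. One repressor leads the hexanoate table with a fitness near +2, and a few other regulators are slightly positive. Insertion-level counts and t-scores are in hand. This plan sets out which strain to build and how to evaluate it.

A leading score can badly overstate a mutant's ability when the parent cannot use the substrate. The pool then provides a nearly motionless baseline, and a weak grower may dominate while a second repressor still restricts its pathway. That situation warrants building a double deletion at the outset. Here the wild type reaches full density on hexanoate overnight. The whole pathway already operates, and the leading mutant gained ground against actively growing competitors. We will read its score as an ordinary competitive advantage and test the single deletion.

1. We will calculate fitness as approximately log2(final abundance/initial abundance), normalized so that the typical gene scores zero. We will confirm adequate starting counts and agreement among replicates.

2. We will require the leading gene to have fitness above 1 and a t-score above 4. Independent insertions across the gene should agree, so that one barcode carrying an unrelated mutation cannot explain the result.

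3. We will check insertion orientation and adjacent genes for signs that the transposon is altering a neighbor's expression. Scores on glucose, butyrate and octanoate will indicate whether the advantage is general or specific to fatty acids.

4. We will construct one in-frame deletion of the repressor and verify it by sequencing. The slightly positive regulators will be recorded without further construction in this round.

5. We will compare the deletion with the wild type in replicated hexanoate growth curves, using matched precultures and starting densities. Lag, maximum growth rate and final density will be reported separately, because a pooled score does not say which has changed.

6. We will repeat those curves on the other three substrates to detect any cost, and measure residual hexanoate to check that faster growth comes with faster consumption.

7. We will restore the intact gene and check that growth returns toward that of the parent.

The deletion will be accepted if it reproducibly shortens lag or raises growth rate without an unacceptable loss elsewhere. Otherwise, we will reexamine its insertion data and consider the next well-supported hit.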